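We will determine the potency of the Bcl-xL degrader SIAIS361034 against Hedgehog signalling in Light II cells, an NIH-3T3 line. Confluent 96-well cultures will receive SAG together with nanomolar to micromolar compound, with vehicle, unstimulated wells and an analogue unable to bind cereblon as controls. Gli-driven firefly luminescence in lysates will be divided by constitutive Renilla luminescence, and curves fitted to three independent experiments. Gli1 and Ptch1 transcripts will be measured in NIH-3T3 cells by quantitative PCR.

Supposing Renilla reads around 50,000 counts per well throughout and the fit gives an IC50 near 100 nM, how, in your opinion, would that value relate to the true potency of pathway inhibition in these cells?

Let's ask what differs between treated and vehicle wells besides Hedgehog signalling. Removing Bcl-xL could kill or sicken cells, and division would not necessarily cancel that, because the two luciferases turn over differently. But toxicity sufficient to halve firefly output should also disturb Renilla, which stays at 50,000 counts even at micromolar doses. Fibroblasts also have other survival proteins, including Mcl-1. Toxicity is therefore an unlikely explanation, and with a constant denominator our curve simply follows firefly.

Could the compound inhibit firefly luciferase itself? Renilla would not correct for that. However, we would need substantial inhibition at 100 nM that persists after dilution into lysis and assay reagents. The nearly identical cereblon-inactive analogue should share such an effect, and Gli1 and Ptch1 transcripts give us a check independent of luciferase. Nothing here suggests this problem.

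We should therefore take about 100 nM as a fair estimate of pathway inhibition in these cells, with unstimulated wells defining the baseline and no reason to expect a large bias either way. It applies to this SAG concentration, serum level and exposure time, and is a cellular potency that need not equal binding affinity. We would expect the transcripts to fall over a similar range.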